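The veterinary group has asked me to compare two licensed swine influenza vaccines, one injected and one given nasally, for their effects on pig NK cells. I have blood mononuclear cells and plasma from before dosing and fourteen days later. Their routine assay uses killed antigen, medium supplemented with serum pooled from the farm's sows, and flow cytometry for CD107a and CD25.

Sows have often been infected or vaccinated, so my first job is an influenza ELISA on that pool. If it is positive, both vaccines could look inert. In people, pooled IgG lifts these two markers before anyone is dosed, and they hardly shift afterward. Human CD25 tracks IgG and type I interferon, while blocking IL-2 has no evident effect.

I therefore want two plates. On the first, only plasma varies. Each pig's predose cells get antigen plus its own predose or day 14 plasma, and I score CD107a six hours later. I won't merge the vaccine arms, because any gain may be confined to injected animals.

On the second, I compare cells from the two bleeds, using 10% sow serum either untreated or protein G-depleted, with removal verified by ELISA. Here I score IFN-γ at 18 hours, minus antigen-free wells. A rise that persists without IgG would suggest a cellular change. Human donors would need grouping by cytomegalovirus status, but I can't assume the porcine namesake acts similarly.

Even the human evidence conflicts, and later plasma sometimes reduces degranulation. I'll try both plates on a few pigs before trusting either.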